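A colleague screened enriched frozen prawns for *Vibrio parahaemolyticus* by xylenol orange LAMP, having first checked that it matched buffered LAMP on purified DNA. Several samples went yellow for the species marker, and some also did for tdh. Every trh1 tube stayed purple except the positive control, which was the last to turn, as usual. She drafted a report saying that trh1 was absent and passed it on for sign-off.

The trh1 conclusion is not ready to sign. A weak reaction can amplify without pushing the pH below 6.7, where this dye turns yellow. Prawn extract can expose that weakness in one primer set while the others work well, and the slow control makes trh1 a particular suspect. Her purified DNA check could not rule this out.

She should retest the colour-negative targets in all species-positive extracts by qPCR or buffered LAMP. Until then, the wording should be "not detected by colour, unconfirmed".

Before the next batch, she should spike target-free prawns in replicate at 1, 10, 100, 1,000 and 10,000 CFU per portion and process them normally. For each gene, she should compare colour, a gel of those tubes run away from the setup bench, and the independent assay. A ladder from a purple tube reveals product that the dye missed. Any gene with a poorer colour limit continues to need confirmation, while those that match can be read by eye.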